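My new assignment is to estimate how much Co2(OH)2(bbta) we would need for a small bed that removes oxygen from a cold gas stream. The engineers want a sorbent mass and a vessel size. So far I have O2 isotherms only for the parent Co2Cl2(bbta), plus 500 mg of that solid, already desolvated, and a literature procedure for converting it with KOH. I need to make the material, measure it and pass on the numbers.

Bed mass is the oxygen load divided by working capacity per gram, so any error in my powder carries into the vessel. The KOH procedure can leave a substantial amount of Co(OH)2 mixed in. If a fifth of my sample were nonporous, I would measure about four fifths of the true capacity and specify about a quarter more pure sorbent than necessary.

The choice of base therefore comes first. I will run three successive 24-hour exchanges at room temperature, each in a new 500 mL portion of 1 M aqueous ammonia. That provides a steady, low level of hydroxide, which is probably why cobalt stays in the framework. Then come daily water changes for at least three days, until the liquid stops being basic, a methanol rinse, and 12 hours of vacuum at 160 °C. The activated solid stays under nitrogen.

I cannot assume success, because findings differ from lab to lab. Before fitting isotherms, I will check residual chlorine, look for Co(OH)2 by diffraction and request combustion analysis. Low carbon and nitrogen would suggest inorganic matter or water, and the sizing would have to wait.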